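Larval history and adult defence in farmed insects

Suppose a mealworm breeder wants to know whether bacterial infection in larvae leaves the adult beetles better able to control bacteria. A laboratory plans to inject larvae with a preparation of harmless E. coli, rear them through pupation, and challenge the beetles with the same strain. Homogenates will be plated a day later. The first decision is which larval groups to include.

Build the experiment around live bacteria. A killed inoculum is attractive because it cannot carry infection into the beetle, but a negative result with it alone does not show that larval infection has no effect. The warning comes from the mosquito Anopheles gambiae, in which live E. coli given to larvae reduces adult loads after challenge by roughly 60–80%. Undegradable microspheres reduce them by about 60%, yet heat-killed E. coli achieves almost nothing.

That failure is known for a single mosquito colony and a single dose heated at 95°C for 10 minutes, and it may or may not apply to beetles. Divide one batch of mealworms among a live culture, a killed portion of that culture and sterile broth, leaving some untreated. Challenge all adults at the same age and compare loads separately for males and females.

Where both preparations lower loads to a similar degree relative to broth, the killed one is an acceptable substitute. Until that is shown, treat it as a comparison and answer the breeder from the live group.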